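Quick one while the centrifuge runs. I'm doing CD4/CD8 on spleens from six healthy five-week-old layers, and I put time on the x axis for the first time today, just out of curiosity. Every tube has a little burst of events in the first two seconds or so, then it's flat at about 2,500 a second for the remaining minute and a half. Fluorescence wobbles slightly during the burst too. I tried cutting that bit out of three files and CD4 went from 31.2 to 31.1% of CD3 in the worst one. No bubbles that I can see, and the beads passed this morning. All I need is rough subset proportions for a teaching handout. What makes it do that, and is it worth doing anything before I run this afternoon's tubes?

That's the sample flow settling, and nothing needs fixing before this afternoon. Many cytometers briefly boost the sample when a tube is loaded to get cells to the flow cell quickly. This raises the event rate and widens the sample core, so cells pass through the lasers less uniformly and the fluorescence wobbles. It has probably always been there, and you're only seeing it because you plotted time.

A flat 2,500 events a second afterwards is just what you want. Bubbles or a partial clog would tend to give gaps, irregular spikes or a falling rate, at different points in different tubes. You've also already done the useful check: a change of 0.1 percentage points is far smaller than the variation you'd expect between six birds, and both values round to 31% for the handout.

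If you'd like tidier files, let each tube run for about five seconds before pressing record. Alternatively, draw one time gate that skips the first three seconds and apply it to every file. Both are optional, and this morning's numbers are usable as they stand.

Run the rest with the same settings, and leave the time plot on your worksheet. Spleen suspensions can clump as they sit, so if a later tube stutters midway, you'll spot it in time to filter and rerun it.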